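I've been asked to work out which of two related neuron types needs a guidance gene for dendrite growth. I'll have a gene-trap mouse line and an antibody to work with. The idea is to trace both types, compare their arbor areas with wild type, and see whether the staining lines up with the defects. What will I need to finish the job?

The awkward outcome would be one type looking normal and unstained. I'd be tempted to treat those as confirming each other, but both mislead for Sema6a in mouse retina. OFF starburst cells seem fine in the LacZ trap and the antibody can miss them, yet deletion shrinks their arbors by close to half. Some surviving function is the favored explanation, still unproven. I can't assume my trap does the same, or that it doesn't.

So my main need is a germline deletion, and breeding will set my schedule: floxed male to Sox2-Cre female, five backcrosses to C57BL/6, then an intercross. I'll verify protein loss by western, with a validated antibody and positive control. Then I'll trace both homozygous mutants and wild types at one age, on one background, with one labeling method. The Sema6a evidence lacks that matching.

Meanwhile, I'll image right through the cell bodies to the dendrite side and check developmental single-cell RNA data.

If the deletion hits harder, I'll move the project onto it. I'll request the breeders first.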